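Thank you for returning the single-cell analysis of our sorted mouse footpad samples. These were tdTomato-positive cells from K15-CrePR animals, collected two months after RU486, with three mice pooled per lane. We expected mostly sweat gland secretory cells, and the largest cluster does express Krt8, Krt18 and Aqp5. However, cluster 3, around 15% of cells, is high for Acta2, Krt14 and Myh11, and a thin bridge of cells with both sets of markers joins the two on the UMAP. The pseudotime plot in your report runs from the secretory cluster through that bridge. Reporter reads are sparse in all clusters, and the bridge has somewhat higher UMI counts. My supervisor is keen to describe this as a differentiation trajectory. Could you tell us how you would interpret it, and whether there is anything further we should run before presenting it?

I wouldn't present this as a trajectory yet. Cluster 3 looks like real myoepithelium, but the bridge is most likely doublets, given its mixed markers and higher UMI counts and how tightly the two layers adhere. Pseudotime orders any connected cells from a chosen root, so the plot in our report establishes neither conversion nor direction.

Cluster 3 also needs explaining. How old were the mice at induction? If they were adults, direct labeling is the likeliest source, since K15-CrePR appears luminal-selective in young pups but marks both coil layers in mature glands, even with a short pulse. That may not hold in every colony, so check it with the histology below. Alternatively, unlabeled cells may have come through the sort attached to red ones. True conversion is the least likely explanation. Sparse reporter reads can't separate these, as dropout is common with 3' sequencing.

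On the existing data, I'd run scDblFinder on each lane, compare the bridge with simulated secretory and myoepithelial doublets, and correct ambient RNA with SoupX before reclustering. Real intermediates should usually express some genes of their own, whereas doublets are just the sum of their parents. If the pools mixed sexes, cells expressing both Xist and Y genes expose some doublets, though not undissociated pairs from one mouse. Also check that the reference includes the reporter's WPRE and 3' end, where most of its reads fall.

The most informative experiment is histology two to three days after the last RU486 dose and at two months, with at least three mice each and uninduced controls. Stain for K8 and SMA or p63, and score tdTomato in confocal optical sections. Myoepithelial label at a similar frequency at both times indicates direct labeling. In that case, induce a new cohort on postnatal days 5 to 9, confirm luminal-only label at day 22, and let littermates age to your endpoint. No myoepithelial label at either time indicates sort contamination, which calls for better dissociation, tighter singlet gates and a look at the sorted cells under a microscope. Label that appears only after the chase, with clean controls, would support conversion and merit confirmation with an independent luminal driver such as K8-CreER.

For now, you could say, "The sorted fraction contains secretory and myoepithelial populations, plus cells with mixed profiles that may be doublets." I'd leave out the pseudotime plot.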